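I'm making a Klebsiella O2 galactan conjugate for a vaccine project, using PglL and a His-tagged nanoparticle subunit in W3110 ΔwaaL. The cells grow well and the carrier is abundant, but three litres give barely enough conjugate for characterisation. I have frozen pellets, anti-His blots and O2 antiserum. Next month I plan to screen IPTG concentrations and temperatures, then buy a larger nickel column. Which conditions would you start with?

I would check the host before doing either. W3110 makes no O-antigen because wbbL is disrupted, but the rest of that cluster survives a waaL deletion and can hinder glycosylation. The mechanism is unknown.

Run your pellets on an unsaturated anti-His blot, subtract background, and divide the whole ladder by the sum of ladder and unmodified band. Confirm the ladder using your antiserum and a culture without PglL. Conversion can be high with the native genes present, and if yours is, keep the strain and look at recovery.

If it is low, confirm galactan synthesis by immunostaining a ligase-positive host. Then remove wbbH through wbbL with Lambda Red and excise the marker, leaving wecA intact. With your enzyme and glycan, this can turn mostly bare carrier into mostly conjugate and give roughly ten times the sugar, though your carrier needs its own test.

Give both strains the same plasmids, add 1 mM IPTG at OD600 0.6-0.8, and harvest after 10-12 hours at 30 °C. Compare purified conjugate sugar per litre alongside conversion, then size the column for the better host.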